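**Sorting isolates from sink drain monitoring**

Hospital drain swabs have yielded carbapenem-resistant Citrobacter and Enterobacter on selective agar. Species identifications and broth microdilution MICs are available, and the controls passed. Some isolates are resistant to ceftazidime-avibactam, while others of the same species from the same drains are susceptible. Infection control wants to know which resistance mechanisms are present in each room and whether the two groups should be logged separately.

**Possible cause:** The groups may have different mechanisms, but both could carry a metallo-β-lactamase (MBL). These enzymes escape avibactam but require zinc. Broth can contain only about 0.02 mM, apparently too little for some producers to show resistance. Repeating the standard MIC cannot resolve this.

**Action:**

1. Screen both groups for NDM, VIM and IMP by PCR or lateral flow. This step matters most. Until it is done, leave MBLs open for every room, even though KPC, OXA-48-like enzymes, or ESBL or AmpC with porin loss are likelier in susceptible isolates.
2. Measure enzyme activity if a carrier is susceptible or screening is unavailable. Suspend the isolate in two tubes of broth, one containing 5 mM EDTA. Incubate a 10 µg meropenem disk in each for four hours, transfer the disks to a susceptible E. coli lawn, and incubate overnight.
3. Read the disk without EDTA first. If it shows carbapenemase activity, a gain of 5 mm or more with EDTA indicates an MBL. A serine carbapenemase in the same isolate can mask the gain.
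4. If a PCR-positive isolate lacks activity, sequence the gene. A truncation can explain susceptibility without any role for zinc.
5. If the enzyme is active, run replicate MICs in plain broth and with added zinc sulfate, for example at 0.07, 0.12 and 0.17 mM. Include growth controls and control strains. A shift to resistance supports the zinc explanation, but its absence does not rule out an MBL.
6. Log rooms by the direct results, flag susceptible MICs in carriers as unreliable, and inform infection control. Calculate the fraction of carriers that tested susceptible, since rates from other collections may not apply.

**Limits:** Support for adding zinc comes from few isolates and test systems, so rely on your own paired results. Keep supplemented MICs out of routine reports, because the media are unvalidated and may distort results for other drugs.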